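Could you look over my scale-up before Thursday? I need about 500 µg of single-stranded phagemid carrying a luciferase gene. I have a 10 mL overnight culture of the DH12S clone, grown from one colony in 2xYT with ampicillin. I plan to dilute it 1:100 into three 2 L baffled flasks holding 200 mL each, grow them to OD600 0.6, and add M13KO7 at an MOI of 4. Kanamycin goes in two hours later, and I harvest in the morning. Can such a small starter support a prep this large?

A hasty review would reject your 1:100 dilution and change a sound plan. Dilution is a danger after helper has been added. With DH12S and M13KO7, yield follows the number of cells initially infected, so expanding an infected culture can abolish it. Infecting at OD600 0.05–0.1 also costs several-fold, and surplus helper cannot compensate.

Your starter is uninfected when you dilute it. The cells first meet helper at OD600 0.6, already in their final volume, so go ahead as written.

Each flask needs 4 × 0.6 × 8 × 10⁸ × 200, or about 3.8 × 10¹¹ pfu. After adding it, keep the flasks at 37 °C for 30 minutes standing and 90 minutes shaking. Add kanamycin to 75 µg/mL and shake overnight. A good flask can exceed 300 µg, so three leave a reasonable margin.

Experience with infection density varies between labs, so confirm your yield before purifying. Digest the particles from 1 mL with SDS and proteinase K, and look for a strong phagemid band on 0.7% agarose.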